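A sorbent cartridge has the job of capturing compounds from urine and releasing them in cleaner form. Under some conditions it returns most of them completely but very little of certain acids and phenols, which possibly stick too strongly. The cleaner sample therefore has different proportions from the original.

A retinal flat mount is meant to display cells for counting. Preparing it removes a variable amount of the periphery, where cells are few, so a more heavily trimmed specimen appears denser. In both procedures, uneven loss during preparation produces a difference that is easily credited to biology.

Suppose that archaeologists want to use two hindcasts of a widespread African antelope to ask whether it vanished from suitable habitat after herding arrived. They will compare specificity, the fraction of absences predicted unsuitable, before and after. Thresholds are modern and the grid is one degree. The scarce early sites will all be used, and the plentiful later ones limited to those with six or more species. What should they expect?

The two periods are prepared differently, so they may differ even if the antelope's habits never changed. The species minimum acts as the cartridge, and the later period is the more heavily trimmed retina. If its discarded sites lie mostly in predicted-unsuitable land, the surviving absences will be concentrated in good habitat, just as though herders had displaced the animal.

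They should provisionally expect filtering alone to lower specificity, the true skill statistic and AUC, and to raise sensitivity and precision. That direction has been established only narrowly, and cannot be deduced from the analogies. Within each period, they should compare the shares of poor and rich absences predicted suitable. They should then score both periods unfiltered and at matching minimums from two to six, stopping when presences or absences become too few, and report counts and prevalence. A contrast between periods or models merits interpretation only if it persists across those matched cutoffs.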